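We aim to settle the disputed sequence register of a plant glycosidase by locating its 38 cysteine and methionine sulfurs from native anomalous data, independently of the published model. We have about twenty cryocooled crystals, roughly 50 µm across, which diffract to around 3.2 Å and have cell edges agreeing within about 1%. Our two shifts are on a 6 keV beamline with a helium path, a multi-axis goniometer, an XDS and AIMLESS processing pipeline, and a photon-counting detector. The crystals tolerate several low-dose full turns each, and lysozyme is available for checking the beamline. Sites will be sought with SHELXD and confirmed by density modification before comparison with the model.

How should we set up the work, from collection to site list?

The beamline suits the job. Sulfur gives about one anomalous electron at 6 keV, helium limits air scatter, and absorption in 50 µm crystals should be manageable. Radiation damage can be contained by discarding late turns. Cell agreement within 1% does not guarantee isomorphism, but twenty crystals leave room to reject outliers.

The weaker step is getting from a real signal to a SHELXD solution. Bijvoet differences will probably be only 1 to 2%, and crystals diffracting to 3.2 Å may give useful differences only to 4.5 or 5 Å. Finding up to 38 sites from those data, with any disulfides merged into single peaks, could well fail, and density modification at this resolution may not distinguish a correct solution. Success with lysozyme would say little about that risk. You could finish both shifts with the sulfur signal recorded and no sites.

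If the signal is recorded, which step could lose it before SHELXD? Scaling is a candidate, since residual errors of a percent rival the differences and need not average away. Reasoning cannot tell you which program copes. It has been found experimentally that AIMLESS can leave almost no anomalous signal where phenix.scale_and_merge, with local scaling and anomalous weighting, recovers enough to find sites. The evidence is thin, so check it on your own sweeps.

Collect several low-dose full turns per crystal at varied orientations, and process in XDS with consistent indexing and Friedel mates separate. During the first shift, give all compatible unmerged data to both programs and compare anomalous half-set correlations before rejecting crystals or extending collection. Take the stronger merge into SHELXD for up to 10,000 trials, cutting where the anomalous differences fall to about 1.3 times their errors. Look for a separate group of high scores, confirm it by density modification, and fix the sites before opening the model.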